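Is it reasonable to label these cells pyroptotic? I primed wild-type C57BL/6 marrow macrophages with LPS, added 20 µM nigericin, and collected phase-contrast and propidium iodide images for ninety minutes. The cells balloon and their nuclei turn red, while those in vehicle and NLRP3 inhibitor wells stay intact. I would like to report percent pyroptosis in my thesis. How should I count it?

Most people would count the swollen, propidium-positive cells and divide by the total, and that is right for your experiment.

Appearance becomes unreliable when macrophages lack functional gasdermin D. Nigericin can make those cells look necrotic while apoptotic caspases are at work, probably through its own osmotic action. For them, 5 mM ATP is the better imaging stimulus, and you would ask whether caspase-3/7 activity precedes dye entry. Not every lab sees the same behavior, so compare the two stimuli yourself if you ever use such cells.

Yours are wild type. Their gasdermin D pores drive rapid lysis, so swelling with dye uptake means what you think it does. Your inhibitor wells also support NLRP3 dependence.

Keep the nigericin. Apply one fluorescence threshold across conditions, and calculate 100 times the number of swollen, positive cells divided by the starting cell count in each field. Average within each independent culture and show the controls alongside. You don't need a caspase-3/7 reporter, and a positive signal would not overturn your label, because pyroptotic macrophages produce one too.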